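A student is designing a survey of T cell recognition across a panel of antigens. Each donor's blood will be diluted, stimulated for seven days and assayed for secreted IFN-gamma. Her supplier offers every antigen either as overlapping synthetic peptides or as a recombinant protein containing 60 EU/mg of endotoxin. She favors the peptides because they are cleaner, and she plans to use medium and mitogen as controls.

**1. Which product suits her assay, and why?**

She needs protein. Proliferating T cells require prolonged stimulation, and blood proteases probably destroy short peptides prematurely. Even a strongly recognized antigen could then score negative. Peptides are better kept for overnight assays or isolated mononuclear cells.

**2. Can she use the offered protein as it is?**

She should request a cleaner lot. At the working dose of 5 µg/mL in 1:10 blood, exposure is 60 × 5 ÷ 1,000 = 0.3 EU/mL, above the precautionary target of about 0.1. She needs less than 20 EU/mg.

**3. What would make her results believable?**

Mitogen responds whether or not antigen survives, so she should add a known protein antigen and a similarly produced irrelevant protein, then subtract each donor's background. Because the peptide problem rests on limited, inconsistent evidence, she should also pilot a known antigen in both forms, overnight and for seven days. Sensitized donors responding to peptides only overnight would suggest an artifact. Unexposed donors should be included to set positivity thresholds.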